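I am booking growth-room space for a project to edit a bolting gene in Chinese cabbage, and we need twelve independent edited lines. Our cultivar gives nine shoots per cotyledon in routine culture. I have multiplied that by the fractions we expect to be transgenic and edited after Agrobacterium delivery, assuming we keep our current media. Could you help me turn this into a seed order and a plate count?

Replace the nine first, because infection could halve it. Run a pilot with seed germinated on 50 µM tenoxicam, which may lift total shoots by a third or more. Adding it at co-cultivation or afterwards will not help. Include a solvent control, as the evidence is sparse. At fixed cytokinin, test your NAA level and higher ones on inoculated cotyledons, whose optimum shifts upward. Then divide twelve by the pilot's independent edited lines per explant. Allow two explants per germinated seed and ten per plate, plus a margin for losses.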